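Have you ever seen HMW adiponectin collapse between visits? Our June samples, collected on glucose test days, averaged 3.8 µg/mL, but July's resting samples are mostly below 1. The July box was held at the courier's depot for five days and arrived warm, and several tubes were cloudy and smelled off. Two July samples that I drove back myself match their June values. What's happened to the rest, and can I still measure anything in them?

They almost certainly spoiled in transit. Cloudiness and smell suggest bacterial growth, which along with five warm days can degrade adiponectin, and your two hand-carried samples argue against a real fall. I wouldn't trust anything from that box, even the clear tubes, for adiponectin, insulin, glucose or ACTH.

1. Record the whole shipment as missing through transport failure, keeping your two good results. No correction factor will rescue it.

2. Photograph the tubes and save the tracking record for a claim.

3. Resample soon, matching June's pre-glucose conditions, unless July aliquots were left in a freezer. Compare only with June's baseline tubes, since a glucose test meal can raise HMW adiponectin.

4. Separate and freeze promptly, then drive the samples back or ship on dry ice early in the week, keeping a backup aliquot.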